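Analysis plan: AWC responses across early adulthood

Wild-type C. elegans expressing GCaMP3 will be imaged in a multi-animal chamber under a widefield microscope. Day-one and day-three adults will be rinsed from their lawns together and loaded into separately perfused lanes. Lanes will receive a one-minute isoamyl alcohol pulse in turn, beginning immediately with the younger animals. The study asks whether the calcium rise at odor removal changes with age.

Time off food must be equalized before ages are compared, so the schedule above will be amended. Adults stimulated straight from the lawn are expected to show essentially no removal response. Later lanes would have fasted while waiting, and their responses could be mistaken for an effect of age. No scaling factor can recover a response that was switched off.

Because findings on this dependence vary among laboratories, a pilot will check it at both ages, using separate animals at 0, 15, 30, 60 and 120 minutes. The shortest interval reliable for both will be adopted. Transfers to food-free plates will be staggered so that plate time plus chamber time is equal across lanes, and lane order will be randomized.

For at least ten animals per condition, we will calculate ΔF/F₀ = (F − F₀)/F₀ from a fixed baseline window and display individual post-removal peaks with their mean. Matched buffer-only lanes will measure peaks due to noise and spontaneous activity. Flat groups will be interpreted only when starved wild-type controls respond in the same session.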